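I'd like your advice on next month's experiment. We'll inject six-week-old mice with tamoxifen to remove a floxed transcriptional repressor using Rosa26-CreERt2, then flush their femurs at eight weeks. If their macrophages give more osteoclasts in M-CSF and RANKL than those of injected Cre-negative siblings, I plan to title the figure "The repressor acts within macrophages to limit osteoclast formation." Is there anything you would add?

Keep some siblings of both genotypes uninjected, and delete the repressor in their cultured macrophages. Marrow from a whole-body mutant can yield extra osteoclasts without deletion in macrophages doing the same.

Give each preparation 300 nM 4-hydroxytamoxifen or vehicle for three days, rest it for three, check deletion, and start RANKL. Keep your title if both routes raise counts over their matching Cre-negative controls. If only the injected mice show the rise, or you cannot add this arm, use "Repressor loss increases the osteoclast-forming capacity of marrow."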